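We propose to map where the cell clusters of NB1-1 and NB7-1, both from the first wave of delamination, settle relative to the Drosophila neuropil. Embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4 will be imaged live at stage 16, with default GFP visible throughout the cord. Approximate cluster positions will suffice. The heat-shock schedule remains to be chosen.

Placing sparse clones without a counterstain might seem difficult, but the default GFP supplies the landmarks. The schedule matters more, since a brief induction can favor whichever progenitors are ready to respond. Flybow recombination appears to occur after delamination, so an early shock yields few clones from late neuroblasts and often omits first-born cells.

That sampling bias requires late targets, and both of yours delaminate first. An early shock is the established way to catch them, and approximate positions do not require every cell.

I recommend a single cohort. Collect eggs for one hour at 25°C and shock 2.5–3.5 hours after laying, starting with 28 minutes at 37°C. Hold at 14.5°C for 16–18 hours, rewarm for 5.5 hours at 25°C, and image.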